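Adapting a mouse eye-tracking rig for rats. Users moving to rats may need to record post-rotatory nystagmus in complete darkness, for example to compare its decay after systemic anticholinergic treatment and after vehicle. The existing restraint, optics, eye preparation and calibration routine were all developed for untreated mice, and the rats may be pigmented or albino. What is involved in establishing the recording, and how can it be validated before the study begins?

The main job is keeping the eye trackable under the drug. Anticholinergics dilate the pupil and oppose the pilocarpine normally used for dark recordings, so a rig validated on untreated rats may fail in the treated group alone.

1. Choose pigmented rats, such as Long-Evans, if possible. Albinos have poor infrared pupil contrast and abnormal optokinetic responses, so they need separate validation.
2. Build a larger restrainer and a headpost anchored with skull screws. Centre the head over the axis, pitched nose-down to bring the horizontal canals near level. Allow a week's recovery and about five habituation sessions without rotation.
3. Refit the optics for an eye about twice the diameter, recording at 120 Hz or more. Use 940 nm illumination and check for light leaks once dark-adapted.
4. Recalibrate each rat by swinging the camera through ±10°, at several pupil sizes. Mouse constants won't transfer, so verify the method on a model eye turned through known angles.
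5. Pilot the highest drug dose in three or four rats, giving 1 to 2% pilocarpine 15 minutes before recording. If the pupil stays too large, try adding brimonidine 0.2%/timolol 0.5% drops to weaken the dilator. This is a method for mice under scopolamine and may not transfer, so check pupil size and, because brimonidine can sedate, compare decay with and without it in vehicle rats. Give both groups the same drops. If the lids still obscure the pupil, track a marker on the anaesthetised cornea or use a search coil in both groups. Coils are also the safer choice for albinos. Physostigmine drops can be absorbed and counteract the treatment.
6. Rotate at 60 to 100°/s for at least a minute, until nystagmus has gone, then stop abruptly and record for another minute. Test both directions, remove quick phases, and fit slow-phase velocity for its peak and time constant, which is usually only several seconds.

Before starting, require repeatable time constants on two days and similar usable data, say over 90% of frames, under drug and vehicle. Deleting frames from good recordings will show how much dropout the fit tolerates. Keep trials few and counterbalance treatment order, because repeated rotation and drowsiness both shorten the decay and can mimic a drug effect.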